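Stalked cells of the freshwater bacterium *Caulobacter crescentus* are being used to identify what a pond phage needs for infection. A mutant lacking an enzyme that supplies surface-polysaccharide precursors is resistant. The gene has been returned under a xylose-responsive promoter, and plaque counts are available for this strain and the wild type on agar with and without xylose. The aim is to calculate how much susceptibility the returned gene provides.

The usual calculation divides induced by uninduced plating efficiency, but this also credits the gene with anything xylose does directly.

Define E as a strain's phage titer divided by the wild-type titer on the same medium. Let C denote the complemented mutant and V the empty-vector mutant, with + and − indicating xylose. Then:

E(C+)/E(C−) = [E(C+)/E(V+)] × [E(V+)/E(V−)] × [E(V−)/E(C−)].

The first factor is the gene's contribution on identical medium. The second is rescue by xylose alone. The third reflects promoter leakage. A large product can therefore arise entirely from the second factor.

Neither a pathway map nor unchanged bulk polysaccharide sets that factor to one, since bypasses can be unknown and scant receptor may support plaques. Evidence for sugar rescue is limited and comes from another species, so measure it here.

Titer each phage on all three strains on both media, and report E(C+)/E(V+), using detection limits to give bounds where plaques are absent. A ratio well above one supports complementation. If both strains are equally sensitive, retest with the native promoter.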